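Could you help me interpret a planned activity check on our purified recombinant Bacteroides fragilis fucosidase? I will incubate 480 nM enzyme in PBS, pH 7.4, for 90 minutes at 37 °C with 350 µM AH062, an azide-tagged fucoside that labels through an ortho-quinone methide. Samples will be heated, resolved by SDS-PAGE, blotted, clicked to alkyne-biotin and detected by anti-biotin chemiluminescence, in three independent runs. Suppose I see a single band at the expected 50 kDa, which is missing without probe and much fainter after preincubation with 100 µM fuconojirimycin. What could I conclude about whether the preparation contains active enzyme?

The signal starts with cleavage of the fucoside, which releases a phenol that converts to the quinone methide. That intermediate can attach to the enzyme that made it, escape and attach to another protein, or be quenched by water. Only the protein-bound azide survives the gel and blot to receive biotin. Quenching, any adduct loss on heating, and incomplete transfer or clicking all weaken the band, but cannot create one.

Escape deserves a thought, because a labelled protein need not be the one that cleaved the probe. In a lysate, that could make a bystander look like a fucosidase. Here, the likely bystanders are other copies of your enzyme, and labelling them still requires turnover somewhere in the tube. To mislead you, your protein would have to be inactive while a contaminating, fuconojirimycin-sensitive fucosidase supplied the reactive species. That is unlikely in a purified recombinant preparation giving one band at the expected mass.

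The probe could also reach the protein without catalysis, through spontaneous breakdown or reaction during heating, since it is in roughly 700-fold excess. However, that route should be indifferent to fuconojirimycin, so it could account for no more than the faint residual band. Some residue is also expected from a reversible inhibitor competing with substrate for 90 minutes. The blank no-probe lane separately excludes endogenous biotin and nonspecific click or antibody staining.

You could therefore conclude that the preparation contains catalytically active fucosidase, with labelling that depends on an accessible active site. The band would not tell you what fraction of the molecules is active, because one enzyme can turn over many probes and label inactive neighbours. If you later need specific activity, measure initial rates with 4-nitrophenyl or 4-methylumbelliferyl α-L-fucoside, but your planned check is sufficient for the question you are asking.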